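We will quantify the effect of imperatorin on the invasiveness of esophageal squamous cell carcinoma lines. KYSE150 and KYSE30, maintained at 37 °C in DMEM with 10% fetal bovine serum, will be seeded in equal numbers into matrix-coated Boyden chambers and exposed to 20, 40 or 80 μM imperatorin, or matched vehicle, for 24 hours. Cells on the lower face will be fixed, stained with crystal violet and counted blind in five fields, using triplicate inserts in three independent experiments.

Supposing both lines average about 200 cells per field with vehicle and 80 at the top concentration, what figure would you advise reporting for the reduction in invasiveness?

Each counted cell has to settle on the matrix, survive, cross a pore and remain on the lower face through staining. Equal seeding gives both groups the same start, and matched vehicle accounts for the solvent. Cells left above the membrane are properly excluded, while washing losses should be similar between groups of these adherent cells.

Along the way, a cell could also divide or die, so the main question is whether imperatorin simply leaves fewer cells available. To explain a fall from 200 to 80 entirely, it would have to reduce the viable population by 60% relative to vehicle within 24 hours. With a doubling time of roughly a day or somewhat longer, even immediate, complete arrest would produce a deficit of only about 40–50% at the end, and about 25–30% averaged over the period when cells are crossing. Freshly seeded cells also take time to resume dividing, which narrows that gap.

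Substantial killing would therefore be needed. Imperatorin is generally a weak cytotoxic agent, and partial growth slowing is more plausible at this concentration over one day than loss of over half the cells, although sensitivity varies between lines. As a rough illustration, a 10–20% deficit in viable cells would change the reduction per available cell to 50–56%. That trims the effect without changing its interpretation. A parallel 24-hour viable count in the same medium would show whether any such adjustment is warranted.

The figure to report is (200 − 80)/200, a 60% reduction in invasion in both lines at 80 μM over 24 hours, or invasion at 40% of vehicle. It should be stated as invaded cells per field relative to vehicle, with the uncertainty calculated across the three independent experiments.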